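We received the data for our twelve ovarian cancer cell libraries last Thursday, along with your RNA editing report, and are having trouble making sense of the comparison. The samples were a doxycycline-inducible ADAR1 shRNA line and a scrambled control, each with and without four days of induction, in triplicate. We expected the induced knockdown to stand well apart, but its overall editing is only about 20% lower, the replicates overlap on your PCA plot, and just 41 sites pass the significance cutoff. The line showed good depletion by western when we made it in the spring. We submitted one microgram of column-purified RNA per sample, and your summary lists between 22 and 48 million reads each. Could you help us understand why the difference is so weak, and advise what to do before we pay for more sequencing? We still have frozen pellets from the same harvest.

The likeliest explanation is weak knockdown in this harvest, through silencing of the construct or degraded doxycycline. Please hold off on sequencing, as your depth should reveal a large global change.

We should first check ADAR1 counts, sample identities and Alu editing indices across all four groups. Low values in uninduced shRNA cells relative to scrambled would indicate leakiness, which calls for tetracycline-free serum. Meanwhile, please blot the frozen pellets for ADAR1 p110 and p150.

If depletion is poor, thaw an early vial, reselect and titrate fresh doxycycline from 0.1 to 1 microgram per mL. If it is good, residual enzyme or older transcripts may be sustaining editing, so try seven to ten days, with siRNA or CRISPR as a fallback. In some lines, though not all, ADAR2 sustains enough intronic editing to blunt the overall drop, so we would also check its expression and analyse introns and 3' UTRs separately. Confirm reduced editing at three known ADAR1 sites before resubmitting.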